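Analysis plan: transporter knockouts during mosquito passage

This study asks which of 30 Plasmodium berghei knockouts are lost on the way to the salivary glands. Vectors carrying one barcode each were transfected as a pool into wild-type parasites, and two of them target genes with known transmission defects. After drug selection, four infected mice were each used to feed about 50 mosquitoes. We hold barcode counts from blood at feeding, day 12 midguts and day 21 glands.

We will use the standard comparison of barcode frequencies. Extra validation is needed when a pool is built in a male-sterile line such as Δmap2, because the shared mutation may impair development after fertilization and confound target losses. Our recipients were wild type, so there is no shared sterility mutation to validate and no background barcode to follow.

1. We will divide each mutant's reads by the total barcode reads in its sample, flagging mutants below about 1% in blood as unreliable.
2. For each replicate, we will calculate log2(midgut frequency / blood frequency) and log2(gland frequency / blood frequency), using the mouse that fed that cage.
3. We will report the mean and spread across replicates and verify that both controls are depleted.
4. Consistently depleted candidates will be retested as clonal knockouts.

The two mosquito stages will be reported separately, since an oocyst that copies its DNA without forming sporozoites still contributes midgut reads. An unchanged barcode will not be taken as proof of dispensability, because a mating partner can supply an intact allele.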